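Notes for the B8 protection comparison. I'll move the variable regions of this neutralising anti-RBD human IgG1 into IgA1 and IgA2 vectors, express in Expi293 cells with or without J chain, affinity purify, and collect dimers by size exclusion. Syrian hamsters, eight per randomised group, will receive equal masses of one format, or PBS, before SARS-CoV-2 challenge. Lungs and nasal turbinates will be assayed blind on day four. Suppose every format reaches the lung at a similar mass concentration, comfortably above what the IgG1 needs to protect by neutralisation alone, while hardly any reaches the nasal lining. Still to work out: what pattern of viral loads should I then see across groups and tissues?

I should see lung viral loads well below PBS in every antibody group, with little difference among IgG1, IgA1 and IgA2 or between monomers and dimers. Turbinate loads should stay high and close to PBS throughout. Infectious lung titres may fall to the detection limit, while viral RNA will probably remain measurable.

Neutralisation depends on having enough binding sites where the virus is. Equal mass gives nearly equal numbers of sites: roughly one per 75 kDa for IgG1, 80 kDa for monomeric IgA and 85 kDa for dimers. Since neutralisation alone suffices at this lung concentration, differences in how the human constant regions engage hamster Fc receptors should matter little.

Could reformatting damage binding enough to separate the groups? The variable regions are unchanged, and dimers join through their tailpieces, far from the binding sites. Class switching can shift potency modestly, and dimerisation tends to preserve or improve it through avidity. A format would have to lose enough activity to use up the whole comfortable margin before protection failed, which is unlikely.

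In the nose, hardly any antibody is present, so virus should replicate largely unchecked whichever format was given. The expected result is therefore protected lungs and infected turbinates in all treated groups. With lung protection near its ceiling, this dose will not rank the formats by potency.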